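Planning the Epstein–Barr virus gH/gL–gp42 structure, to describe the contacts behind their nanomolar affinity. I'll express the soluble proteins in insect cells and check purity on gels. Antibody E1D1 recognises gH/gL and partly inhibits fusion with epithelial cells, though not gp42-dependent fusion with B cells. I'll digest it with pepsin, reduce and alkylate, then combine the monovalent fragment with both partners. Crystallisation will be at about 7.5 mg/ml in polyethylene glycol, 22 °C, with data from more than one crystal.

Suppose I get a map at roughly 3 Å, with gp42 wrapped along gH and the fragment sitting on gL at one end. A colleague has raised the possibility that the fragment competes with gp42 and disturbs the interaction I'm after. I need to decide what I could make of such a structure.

I could use this structure to describe how gp42 binds gH/gL and to identify the contacts likely to account for the nanomolar affinity. Competition from the fragment is not a serious obstacle to that interpretation.

The map itself is the strongest reason. Competition would mean that binding one partner excludes or weakens binding of the other, yet both are present on the same gH/gL, at separate sites. The fragment sits on gL at one end, while gp42 runs along gH. If the fragment had displaced it, I would expect missing or weak gp42 density instead of an extended, traceable interface.

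My colleague could still argue for an effect at a distance, since 7.5 mg/ml is roughly 50 µM complex, enough to keep even a weakened interaction together. But the functional evidence points the other way. E1D1 leaves gp42-dependent B-cell fusion intact, so antibody-bound gH/gL can still use gp42 productively. The fragment carries the same binding site, with less bulk and no ability to cross-link, so it should be no more disruptive. For it to mislead me, it would have to rearrange an extensive interface elsewhere while sparing the function that depends on it, and nothing here suggests that. The partial inhibition of epithelial fusion fits a role for the gL end in that separate entry route.

At about 3 Å, I should be able to trace the ordered parts of gp42, place most interface side chains, measure buried surface and identify hydrophobic pockets. Individual hydrogen bonds and salt bridges will be probable assignments, and few waters will be resolved. Ranking the contacts by their energetic contribution would take substitutions and binding measurements.

I'll go ahead with the fragment as a crystallisation aid and present the model as the gH/gL–gp42 interface, with the E1D1 epitope on gL as a useful second result.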